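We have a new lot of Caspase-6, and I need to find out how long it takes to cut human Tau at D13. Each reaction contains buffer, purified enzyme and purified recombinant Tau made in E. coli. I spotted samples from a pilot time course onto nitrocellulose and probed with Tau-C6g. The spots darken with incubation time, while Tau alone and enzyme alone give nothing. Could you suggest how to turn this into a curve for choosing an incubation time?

An antibody signal collected without size separation is the sum of everything the antibody binds in the sample. That matters in paraffin brain sections, where Tau-C6g recognizes an unknown target even when its epitope is absent, and a denaturing western blot is the better readout. Your tubes hold only two purified proteins, and neither gives a signal alone. There is no tissue component to confuse with the product. The antibody's tendency to miss cleaved Tau concerns brain-derived material, whereas it does detect the cleaved recombinant protein. You can quantify your dot blot in the ordinary way.

1. Set up three independent reactions at 37°C, using the enzyme and Tau concentrations you plan to use routinely. Incubate Tau-only and enzyme-only tubes alongside them.
2. Withdraw equal aliquots at the start and at 15, 30, 60, 120 and 240 minutes. Stop each immediately by heating at 95°C for five minutes.
3. Spot equal volumes on one membrane. Add a twofold dilution series of a long digest to establish where signal is proportional to the amount loaded.
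4. Let the membrane dry, block it, and probe with Tau-C6g at your pilot dilution. Wash, apply the secondary, wash again, and image without saturating any spot.
5. Measure each spot with a circle of the same size and subtract the local background. Dilute and repeat any samples that fall above the proportional range.
6. Calculate relative product as the signal at each time minus the starting signal, divided by the plateau signal minus the starting signal. Extend the time course if it has not levelled off.
7. Plot the mean and spread against time, and choose the earliest point on the plateau.

Label the axis as relative D13-cleaved product, since a plateau need not mean that every Tau molecule has been cut. If any of the old enzyme lot remains, run it on the same membrane for a direct comparison.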